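Why might a working system give a blank result? Cancer cells deprived of glutamine can show no fall in ribosomal RNA precursors at the standard dose of the inhibitor CX-5461. The reason is unresolved, but about ten times as much can restore the response.

Primary T cells can show no protein tagging by the enzyme UltraID after the biotin pulse used for cell lines. Competition for biotin may be responsible, and a longer, richer incubation gives labelling. In each case, an input adequate elsewhere is too weak here.

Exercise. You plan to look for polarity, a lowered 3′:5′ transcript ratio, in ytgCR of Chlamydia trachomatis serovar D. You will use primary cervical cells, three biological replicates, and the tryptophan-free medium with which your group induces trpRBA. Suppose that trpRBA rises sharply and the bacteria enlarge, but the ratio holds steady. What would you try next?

Solution. The stimulus was established for one outcome and is being used to judge another, which may simply start further up the scale. The medium stands where the standard dose and short pulse stood, so calling serovar D incapable of polarity could be premature.

In serovar L2, withdrawal can produce persistence and about 100-fold trpRBA induction without ytgCR polarity, probably because that needs a deeper shortage of charged tRNA. These markers therefore cannot validate your negative, although the same gap is only suspected in serovar D. As the medium has no more tryptophan to remove, add indolmycin to it, titrating around 120 µM from 8 to 28 hours after infection, and separately titrate interferon-gamma. Compare with replete and vehicle cultures. Judge ytgCR under a treatment that lowers ytgD:ytgA, the known polarity response in L2, while leaving the ratio within tryptophan-free groEL_1 unchanged.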